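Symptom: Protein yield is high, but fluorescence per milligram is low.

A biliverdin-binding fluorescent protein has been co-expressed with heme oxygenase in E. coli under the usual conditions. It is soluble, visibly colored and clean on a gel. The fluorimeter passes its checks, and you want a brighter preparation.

Likely cause: Strong induction can leave most chains without chromophore, probably because biliverdin production lags. Published stoichiometries do not guarantee loading.

Remedy: Try tenfold less inducer. For smURFP, dropping from 0.02% to 0.002% arabinose should take loading from roughly a fifth of chains to most of them, exceeding one per dimer. Incubating that material with tenfold excess biliverdin can nearly saturate it. Evidence is limited, so check each purified batch by denaturing LC-MS. Covalently loaded chains are about 583 Da heavier, and occupancy is their intensity divided by the loaded and unloaded total.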